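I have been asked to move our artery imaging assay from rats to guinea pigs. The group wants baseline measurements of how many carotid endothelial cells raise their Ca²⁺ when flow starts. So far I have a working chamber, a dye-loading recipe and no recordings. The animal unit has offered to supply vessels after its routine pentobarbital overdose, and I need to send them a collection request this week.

The natural first move is to accept the routine tissue and check it with acetylcholine. That could mislead me. In rat carotids, Pentoject can leave almost no flow response even after dissection and washing, while most cells still answer acetylcholine. Euthatal spares the response, so the word "pentobarbital" tells me too little. I could mistake a drug effect for a species difference.

The evidence is from one laboratory and is not established in guinea pigs, so I must check for myself. I will ask the vet whether CO₂ is approved and suitable here, or which barbiturate-free method would spare the neck. If the unit needs its usual product, I will note the brand, manufacturer, batch and excipients, then compare it with that reference method in a few animals.

I will start with plain saline flow at 2–2.5 dyn/cm², test 100 nM acetylcholine separately, and count responders to each. Losing only the flow response after the barbiturate, with perfusion verified, would rule that product out. If flow fails with both methods, I will examine the chamber and shear range next.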